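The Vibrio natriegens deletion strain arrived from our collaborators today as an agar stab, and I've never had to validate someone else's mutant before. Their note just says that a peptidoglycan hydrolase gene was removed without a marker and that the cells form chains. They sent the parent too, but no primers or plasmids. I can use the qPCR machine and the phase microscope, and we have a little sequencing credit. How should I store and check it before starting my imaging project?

Freeze both strains first, then confirm the deletion by sequencing and the chaining by microscopy. Keep the stabs and plates at room temperature, because V. natriegens survives poorly in the fridge.

Streak both today on LB with v2 salts, or LB with about 2% total NaCl, and grow overnight at 30°C. Restreak the mutant once, since chains make clonal colonies harder to get. Grow three mutant colonies and one parent colony to late exponential phase, and freeze duplicate vials in 20% glycerol at minus 80°C. Freeze a sweep of the first plate too, as a record of what arrived.

Ask the collaborators for the locus tag, deletion boundaries, construction method and conditions under which they saw chains. I'd spend the credit on whole-genome sequencing of one frozen mutant clone and the parent, at about 50x. That needs no primers, confirms the species and deletion, and reveals secondary mutations. Check the assembly for leftover vector, and make sure the neighboring genes are intact.

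If the credit won't stretch, design primers outside the homology arms and Sanger sequence across the junction in the shorter mutant product. Add an internal pair, which should amplify only from the parent, and a no-template control. The qPCR machine can serve as your thermocycler.

For the phenotype, grow both strains side by side to an OD600 of about 0.3, checking often because they grow so fast. Image on 1% agarose pads made with the same salty medium to avoid osmotic shock. Pipette gently with cut tips and don't vortex, as shear breaks chains. Count cells per chain for a few hundred cells from each of three cultures.

If the genotype is right and only the mutant chains, start imaging, streaking fresh from the freezer each time. If it doesn't chain, match their medium and growth phase first. Before publishing, complement the deletion with the hydrolase gene alone to show that its loss causes the chaining. If the gene is in an operon, also compare downstream transcripts with the parent's by RT-qPCR, since even an unmarked, in-frame deletion can remove an internal promoter or destabilize the mRNA.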